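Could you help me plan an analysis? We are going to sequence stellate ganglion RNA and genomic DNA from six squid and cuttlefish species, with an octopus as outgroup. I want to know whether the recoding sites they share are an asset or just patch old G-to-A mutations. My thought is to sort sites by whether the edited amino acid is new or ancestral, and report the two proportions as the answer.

Those proportions describe history. A residue that was acceptable in an ancestor need not be the only one wanted now, so keep both classes and examine their later fate. Sites that merely patch a mutation should be readily replaced by genomic G.

Begin by comparing how often ancient recoding sites and synonymous edited sites become G. Different groups find opposite orderings, so swap species in and out, then alter your ancestral editing rule with the species fixed.

After that, I would try this on each lineage.

1. Accept a site as ancestrally edited when at least two species off the tested path edit it, including a descendant of that ancestor. Ignore the tested species, where any site that became G would look unedited.
2. Tally nonsynonymous and synonymous sites above 10% editing as N and S, and below 5% as Nw and Sw.
3. Suppose every site just favours one base. Taking weak sites to favour A, and stronger unwanted editing to be removed no less efficiently, NA = S × Nw/Sw caps the strong recoders favouring A. At least NG = N − NA favour G.
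4. From comparably conserved unedited adenosines in edited genes, obtain nonsynonymous and synonymous A-to-G rates, RN and RS, both inside and outside 200 bases of recoding sites.
5. Predict NA × RN + NG × RS substitutions for each background. This is a floor only if those rates carry over to edited positions and G-favouring sites match or exceed RS.
6. Draw a million null totals, allowing for sampling error in counts and rates. The proportion at or below your actual total is P.
7. Repeat with other trees and editing thresholds.

A lasting deficit could come from useful editability or from local sequence constraint, with the former the more likely. It would say nothing about particular sites, or about weak or species-specific ones. Claim support for the set if it survives every variation, and otherwise report the sensitivity and leave out any adaptive percentage.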